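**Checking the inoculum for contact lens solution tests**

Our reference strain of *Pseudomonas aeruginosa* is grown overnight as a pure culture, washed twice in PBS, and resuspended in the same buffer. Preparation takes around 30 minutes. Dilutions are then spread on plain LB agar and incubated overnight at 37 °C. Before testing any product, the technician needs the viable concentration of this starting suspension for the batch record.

Use the standard plate count for this suspension.

1. Read the plate label. Half an hour in PBS can cause a strain-dependent undercount when this species is subsequently plated on LB with triclosan. That pairing calls for LB as the processing liquid, or Vogel–Bonner minimal agar for selection. Our plates are plain LB, and this much PBS alone does not measurably reduce counts, so neither change is needed.
2. Mix the suspension and transfer 20 µL into 180 µL PBS for each serial dilution. Change tips between transfers, because carryover inflates the result.
3. Spread 0.1 mL from several dilutions, so that at least one plate will be countable.
4. Choose plates with about 30 to 300 colonies, since sparse plates are noisy and crowded colonies merge. Confirm that neighboring dilutions differ about tenfold to catch pipetting errors.
5. Calculate CFU/mL as colonies × dilution factor ÷ 0.1, which scales the count back to the suspension.
6. Record that value directly. There is no triclosan-related loss to correct.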